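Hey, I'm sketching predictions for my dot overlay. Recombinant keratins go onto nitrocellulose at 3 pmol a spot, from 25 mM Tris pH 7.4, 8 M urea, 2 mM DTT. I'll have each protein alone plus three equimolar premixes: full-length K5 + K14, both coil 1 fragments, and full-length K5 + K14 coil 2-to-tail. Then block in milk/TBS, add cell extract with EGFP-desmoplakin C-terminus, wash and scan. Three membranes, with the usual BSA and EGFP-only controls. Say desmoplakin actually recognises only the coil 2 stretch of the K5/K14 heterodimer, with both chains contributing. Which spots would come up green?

A standard overlay works best with soluble proteins that arrive on the membrane with their binding site already formed. Yours needs two chains to pair, so the question is whether spotting from 8 M urea prevents that, particularly for the truncated K14.

Keratins are unusually well suited to this treatment. K5 and K14 associate at urea concentrations that unfold most proteins. The coil 2-to-tail fragment may pair less stably, but it retains a long coiled-coil segment and sits premixed with K5 at high local concentration as the urea washes away. Some chains will stick to the nitrocellulose unpaired, but pairing would have to fail almost completely to blank a 3 pmol spot. A somewhat weaker signal is more plausible.

I'd expect two green spots: full-length K5 + K14, and full-length K5 + K14 coil 2-to-tail, with the second possibly dimmer. Both supply coil 2 from each chain. The coil 1 premix lacks the site and every single protein lacks its partner, so those should stay at background, along with BSA and the EGFP-only overlay.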